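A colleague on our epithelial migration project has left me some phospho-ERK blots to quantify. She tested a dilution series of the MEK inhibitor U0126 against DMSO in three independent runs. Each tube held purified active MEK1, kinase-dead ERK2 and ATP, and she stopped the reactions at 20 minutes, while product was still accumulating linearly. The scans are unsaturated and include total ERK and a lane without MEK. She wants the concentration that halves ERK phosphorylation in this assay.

There is only one time point and no FAK blot, so I should consider whether anything is missing. In living cells I would want both. ERK can rebound under MEK inhibition, and in Caco-2 cells a FAK inhibitor can drive phospho-ERK up at one hour and at 24 hours while pY397 and migration go down. Other cells respond differently, which is why each culture needs its own early and late check.

These tubes, though, hold two purified proteins. They have no serum inputs, phosphatases, upstream kinases or gene expression through which an overshoot could develop. Product accumulates linearly, so the 20-minute band measures the reaction rate. I can use the standard analysis.

I'll subtract the no-MEK background from each phospho signal, divide by total ERK, and normalize to DMSO on the same blot. Then I'll fit an inhibition curve against log concentration for each run and report the geometric mean IC50 with its confidence interval. I'll label it as a biochemical value and note the ATP concentration. She doesn't need to collect anything else.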